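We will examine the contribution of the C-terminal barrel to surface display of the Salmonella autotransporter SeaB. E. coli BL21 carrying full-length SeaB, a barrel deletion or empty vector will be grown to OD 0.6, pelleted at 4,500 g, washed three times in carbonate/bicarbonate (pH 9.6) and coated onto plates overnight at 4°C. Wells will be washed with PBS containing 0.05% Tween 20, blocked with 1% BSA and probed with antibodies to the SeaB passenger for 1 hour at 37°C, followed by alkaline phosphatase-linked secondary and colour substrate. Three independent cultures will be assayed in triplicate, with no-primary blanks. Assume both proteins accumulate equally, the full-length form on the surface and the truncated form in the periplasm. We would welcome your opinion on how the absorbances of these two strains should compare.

A whole-cell ELISA measures the antigen that antibodies can reach on immobilised bacteria. IgG, at about 150 kDa, cannot cross an intact outer membrane, whose porins admit only solutes below roughly 600 Da. A passenger displayed on the surface is therefore available for binding, while the same passenger in the periplasm is hidden.

The comparison depends on that barrier surviving, so it is reasonable to ask whether overnight alkaline coating and detergent washes would open the cells. To erase the difference, they would have to expose much of the periplasmic protein, and these conditions are too mild to make that likely. Cold carbonate buffer at pH 9.6 is considerably gentler than the strong alkali used for lysis, and 0.05% Tween 20 is a weak nonionic detergent that the E. coli outer membrane resists well. There is no EDTA, lysozyme or solvent step, and pelleting at 4,500 g is gentle. A minority of cells will leak or lyse, which may add some signal to the deletion wells, but that small share of the protein is being compared with surface display across the whole full-length population.

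The full-length strain should therefore give clearly higher absorbance than the barrel deletion, which should lie near or slightly above the empty vector. The no-primary blanks account for nonspecific secondary binding and background phosphatase activity, and the empty vector shows how much the primary antibody binds to BL21 itself. Triplicate wells should be averaged, with the three independent cultures serving as the replicates for comparison.

Since the two proteins accumulate equally, the lower reading will reflect reduced accessibility of the passenger. The design suits the question, and this result would support the conclusion that the C-terminal barrel is required to display SeaB on the cell surface.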